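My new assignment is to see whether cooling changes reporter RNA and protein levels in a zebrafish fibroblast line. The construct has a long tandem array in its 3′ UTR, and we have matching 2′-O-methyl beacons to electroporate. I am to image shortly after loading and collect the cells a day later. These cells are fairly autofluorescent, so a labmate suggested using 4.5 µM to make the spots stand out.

More probe may buy me nothing, since detection tends to saturate around 0.4-0.8 µM. Several micromolar can also increase the very RNA and protein I'm measuring, possibly by stabilizing the transcript. I don't know whether fish cells respond that way, so I have two questions. Where, between 0.05 and 5 µM, do beacons stop finding a larger share of FISH spots? And which doses leave RT-qPCR and flow readings equal to buffer-only electroporation, at imaging time and 24 hours? Spot matching answers only the first, because both labels see any surplus RNA. I'll take the lowest plateau dose that passes the second.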